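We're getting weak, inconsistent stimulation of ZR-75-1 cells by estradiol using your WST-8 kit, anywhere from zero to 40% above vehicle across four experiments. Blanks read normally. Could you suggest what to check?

The first thing to check is background estrogen in your medium, which can leave the vehicle wells partly stimulated. Normal blanks make reagent contamination or medium interference unlikely. If you aren't already doing so, use phenol red-free medium with 5 to 10% charcoal-stripped FBS from a single lot, and deprive the cells for three to four days before dosing. Use freshly diluted 1 nM estradiol, with ethanol matched across wells at 0.1% or less.

Next, look at timing, density and feeding. ZR-75-1 cells grow slowly, so a two- or three-day treatment may be too short. Start with 3,000 to 5,000 cells per well, allow 48 hours for attachment, and treat for six to eight days, refreshing every two to three days. The stimulated wells should finish below about 80% confluence. Disperse clumps thoroughly and fill the outer wells with PBS to reduce scatter. If you work in ordinary serum, also try 1,000 to 2,000 cells with complete daily replacement of medium and treatment, including vehicle wells. Secreted factors can build up and blunt the response, and adding more hormone doesn't remove them. The benefit varies between lines, so compare against your usual schedule.

The readout can also compress a real difference if the signal is nearing saturation. Add 10 µL of reagent per 100 µL of fresh medium, remove bubbles and read the same plate at 450 nm after one, two and three hours. Use a time at which a twofold cell dilution series is linear, usually with the highest wells below about 1.5 absorbance units.

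One plate can narrow down these causes. Run vehicle, estradiol and 100 nM fulvestrant at two densities, with parallel wells for cell counts. If fulvestrant falls well below vehicle and estradiol adds little, residual estrogen is possible, though this doesn't prove the receptor is saturated. A response only at the lower density suggests crowding, secreted factors or signal saturation. If counts rise but absorbance doesn't despite a linear signal, switch to a DNA stain or nuclear counts, because WST-8 measures metabolic activity, which can vary per cell.

If neither treatment changes the counts, test for mycoplasma and check GREB1 or PGR induction after 24 hours of estradiol. Absent induction with a fresh hormone stock is a good reason to thaw an earlier passage.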